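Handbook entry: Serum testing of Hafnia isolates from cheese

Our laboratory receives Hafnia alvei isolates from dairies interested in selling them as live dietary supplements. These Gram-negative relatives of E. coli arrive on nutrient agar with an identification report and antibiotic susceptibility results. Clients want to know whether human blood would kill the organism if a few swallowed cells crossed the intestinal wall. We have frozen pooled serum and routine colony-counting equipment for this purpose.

1. **Grow each isolate in minimal medium as well as LB.** Use M9 salts, 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. This step can decide the outcome: E. coli that die in serum after LB may replicate there after M9, and the M9 state seems closer to that of gut cells. Rich broth with bile or without oxygen is not a proven substitute.
2. **Keep the M9 lean.** Wash starters before the 1:100 dilution to limit nutrient carryover. Add only required supplements, omitting iron, yeast extract and casamino acids.
3. **Run sensitive and resistant controls in both media.** A control's reputation may hold only in rich broth.
4. **Grow for 16–24 hours at 37°C.** Match phases from growth curves so that culture age does not confound the comparison.
5. **Wash twice in PBS and adjust to about 10⁶ CFU/mL in PBS with calcium and magnesium.** Complement needs these ions. Calibrate turbidity by isolate and medium, and proceed without broth recovery, which could undo the conditioning.
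6. **Include gut-derived cells where feasible, especially if the media disagree.** Collect fresh feces after five days of single-strain colonization of germ-free mice. Suspend, spin slowly to clear debris, and wash. Never culture them first, since regrowth may erase their adaptation.
7. **Add one volume of cells to nine of serum.** Use normal and heat-inactivated portions of one pool to isolate complement's effect. Count at zero, one and three hours, repeating on separate days.
8. **Report F = CFU(t)/CFU(0) for every condition.** Do not cap it, because values above one reveal growth. Express complement's effect as log₁₀(F inactivated/F normal).
9. **Base the assessment on the highest survival in normal serum.** Averaging could hide a hazard.

The link to gut behavior rests on a few strains in mice, so step 6 is how to check it for Hafnia. Serum growth alone does not demonstrate disease, and this entry does not cover Gram-positive cheese cultures.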